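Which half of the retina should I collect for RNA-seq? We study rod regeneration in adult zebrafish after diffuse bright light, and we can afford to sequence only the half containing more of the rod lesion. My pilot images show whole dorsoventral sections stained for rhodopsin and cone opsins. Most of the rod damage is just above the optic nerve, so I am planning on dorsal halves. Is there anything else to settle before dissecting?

Find the midpoint of each pilot section's arc before choosing. The optic nerve lies well into the ventral half, so a band just above it may be mostly ventral, and you could discard the tissue you want.

Trace from margin to margin and halve that distance. Mark where rhodopsin falls by at least 50% against matching unlesioned retina, then measure how much of that stretch lies on each side of the midpoint. Score cones separately, as they may lean the other way. Collect the half with more rod lesion, cutting at that same midpoint.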